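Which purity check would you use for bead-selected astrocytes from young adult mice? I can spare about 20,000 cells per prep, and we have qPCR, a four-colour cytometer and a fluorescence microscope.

I'd use flow cytometry, because it gives you a percentage purity, identifies the main contaminants and measures viability on the same day. Your 20,000 cells are enough for one tube.

A useful panel is ACSA-2 APC, O4 PE for oligodendrocytes, CD11b FITC for microglia and 7-AAD for dead cells. Block Fc receptors for 10 minutes, then stain in 50 to 100 µl of PBS with 0.5% BSA at the supplier's dilutions for 10 to 15 minutes at 4°C. Wash once at 300 g for 5 to 10 minutes, leaving a little liquid over the invisible pellet, and resuspend in 200 µl with 7-AAD. Aim for at least 5,000 live singlets. Around 85 to 90% ACSA-2-positive cells, negative for both other markers, is a reasonable target.

ACSA-2 selection can fall well short of that because O4-positive cells survive debris removal and co-purify, probably as some carry the antigen. If much more than 5 to 10% are O4 positive, deplete with anti-O4 beads and take the flow-through into ACSA-2 labelling. The benefit may vary with age and region, so first compare purity and yield on a split prep.

Use compensation beads and spare unselected cells for single stains and fluorescence-minus-one controls, so that controls cost you no eluate. Running the input and flow-through also shows enrichment and losses. Myelin debris can masquerade as cells, so check your scatter gate once with a cell-permeant nuclear dye. If you selected with ACSA-2, the beads may dim that stain, and it isn't independent proof of identity, since ependymal cells can also carry the antigen.

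I'd choose qPCR instead if the cells are destined for RNA-seq, because it detects contaminating RNA from debris too, but still check O4 by flow in a pilot. Lyse the aliquot directly, use a low-input kit and compare with unselected input. Measure Aldh1l1 and Slc1a3 against Mog, Cx3cr1, Pdgfra, Snap25 and Cldn5, with two reference genes. This gives relative enrichment rather than a percentage. It's also worth running on your first few preps to catch lineages the flow panel misses.

Microscopy is the fallback if flow recovery is poor. Settle cells onto a small poly-D-lysine-coated well, fix, stain for SOX9 with DAPI and count at least 300 nuclei. Avoid relying on GFAP, which is low in many healthy cortical astrocytes.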